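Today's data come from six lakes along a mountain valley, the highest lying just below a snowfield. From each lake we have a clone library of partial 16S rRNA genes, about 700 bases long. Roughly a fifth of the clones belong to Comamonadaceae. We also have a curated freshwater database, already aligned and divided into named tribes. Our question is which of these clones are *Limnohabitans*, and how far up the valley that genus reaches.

Most people would slot the clones into the existing alignment and copy the closest name, thereby inheriting any mistakes in the references. These genera differ at so few positions that slight misalignment can rearrange them. Bootstrapping won't warn you, since it resamples the same faulty columns.

So export references covering each candidate tribe, and add nearly complete sequences from cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and every other neighbouring genus. A misplaced reference can only join its real relatives if they are present. Now comes the crucial move: strip out all gaps and align references and clones together in MAFFT. Build maximum likelihood and Bayesian trees, then repeat with the original alignment and with everything cut to our 700 bases. Believe the groups that stay supported at both lengths after realignment.

Watch Lhab-A2 especially. It appears to contain both a *Limnohabitans* lineage, LimD, and relatives of *Polaromonas*, so ask which branch each clone joins. Altitude cannot decide, because mountain lakes can hold both. Where placement wavers, report the family and tribe label.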